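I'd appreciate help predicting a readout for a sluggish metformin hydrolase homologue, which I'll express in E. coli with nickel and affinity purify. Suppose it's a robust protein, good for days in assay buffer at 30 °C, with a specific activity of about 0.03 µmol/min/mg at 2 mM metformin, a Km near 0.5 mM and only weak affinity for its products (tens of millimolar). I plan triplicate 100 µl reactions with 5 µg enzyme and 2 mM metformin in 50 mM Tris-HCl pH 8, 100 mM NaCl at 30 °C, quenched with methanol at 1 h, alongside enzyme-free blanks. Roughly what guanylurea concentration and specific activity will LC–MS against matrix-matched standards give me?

At 0.03 µmol/min/mg, 5 µg of enzyme makes 0.15 nmol of guanylurea per minute, or 9 nmol in an hour. In 100 µl, that is 90 µM.

A single endpoint would underestimate the initial rate if the reaction slowed appreciably, but there is little here to slow it. You consume only 4.5% of the metformin, taking it from 2 to 1.91 mM. With a Km of 0.5 mM, saturation falls from 80% to about 79%, so the rate drops roughly 1% by the end and half that on average. Products at 0.09 mM are over a hundredfold below their binding constants, making inhibition negligible. A protein stable for days in this buffer will also lose very little activity in one hour.

The simple calculation holds. Expect about 90 µM guanylurea in the original reaction, after blank subtraction and correction for the methanol dilution, and a specific activity of about 0.03 µmol/min/mg.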